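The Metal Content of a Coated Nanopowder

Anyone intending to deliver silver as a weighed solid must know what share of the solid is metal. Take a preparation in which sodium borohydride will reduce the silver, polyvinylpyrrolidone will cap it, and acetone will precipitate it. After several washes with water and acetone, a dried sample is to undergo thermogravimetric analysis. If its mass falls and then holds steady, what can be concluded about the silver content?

A thermogravimetric curve arises from continuously weighing a sample as it is heated. In air, moisture leaves first, the polymer burns next, and everything nonvolatile makes up the final plateau. In silver powders of this kind, that includes sodium borate, which forms from the borohydride and outlasts the washes. The plateau is therefore an upper bound on silver.

The salt can amount to about a quarter of the crystalline material by weight, a figure too rough to correct any particular batch.

To detect it, record an X-ray diffraction pattern using Cu Kα radiation over 4–90° 2θ, with 0.02° steps and a 3.35 s counting time. Compare reflections below the first silver line, near 38°, with the hydrated borates tincalconite and borax. Their absence does not exclude noncrystalline salt or polymer.

The silver content itself comes from digesting a weighed portion in nitric acid and analyzing it by atomic absorption or plasma emission. The silver fraction equals concentration times digest volume, allowing for dilution, divided by portion mass. For every dose, divide the required silver by this measured fraction and weigh that much powder.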